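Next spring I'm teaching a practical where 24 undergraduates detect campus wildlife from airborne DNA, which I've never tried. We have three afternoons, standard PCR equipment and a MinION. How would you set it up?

I'd run eight groups of three, collecting air on filters and sequencing a short vertebrate amplicon on one flow cell. Pilot everything a month or two ahead, and keep the extracts and reads as backups.

Build samplers from 12 V computer blower fans with F8 or MERV 14 filter material over the intake, under rain covers. Run two per group for 24 to 48 hours before class, near feeders, hedges or roosts, and freeze the filters. If fans are impractical, leaf swabs or spider webs are cheap alternatives, or hang one 7.5 cm square of dry sterile cotton gauze per student from branches for two days. Skip sticky collectors, since paraffin gauze may recover fewer species and adhesive PCR plate seals can give off-target PCR bands.

- On afternoon one, extract with DNeasy Blood and Tissue, allowing an hour for lysis and eluting in 50 µl. Pilot any substitute kit, as it may recover far fewer species from cotton gauze. Give each group a field or extraction blank.
- On afternoon two, set up triplicate 25 µl PCRs with 2 to 3 µl of extract, 12S-V5 primers and a human blocker at five to ten times primer concentration. Run 35 to 40 cycles with water negatives and a nonlocal positive, such as tropical fish, then check on a 2% gel.
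- Between sessions, allow yourself a day to pool replicates, clean up and prepare a native barcoding library, then sequence overnight. Aim for roughly 50,000 reads per sample.
- On afternoon three, have students BLAST consensus sequences you've prepared, compare them with the blanks and check them against a campus bird count.

The product is only about 140 bp, so avoid rapid transposase kits, use about 1.8 times the sample volume of beads for the initial cleanup, and set MinKNOW's minimum read length to 20 bp so that it keeps your reads. Keep PCR products away from the extraction and setup benches, with separate pipettes, and have everyone wear masks and gloves.

Expect plenty of human, dog and livestock DNA, a few common birds and mammals, and some empty filters. Pool the class data so everyone has results, and put one sampler beside an aviary or stable for a likely success.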